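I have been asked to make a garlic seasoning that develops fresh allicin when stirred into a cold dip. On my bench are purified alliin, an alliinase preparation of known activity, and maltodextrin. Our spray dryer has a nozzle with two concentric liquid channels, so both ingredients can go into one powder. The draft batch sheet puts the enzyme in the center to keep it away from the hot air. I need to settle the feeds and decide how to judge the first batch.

What stands out is that a large enzyme and its small, fast-reacting substrate will share a wet droplet for about a second. Any allicin made then is unlikely to last until the dip. That matters more than heat, since alliinase survives mild drying in maltodextrin almost intact.

I will reverse the draft and feed alliin inside, alliinase outside. The probable mechanism is that the slowly diffusing protein collects at the surface, which solidifies first, while alliin moves toward the wet core. Enzyme placed in that core stays active as its substrate arrives, and I would expect to lose a fifth or more of the yield.

Both feeds get 3% maltodextrin and run at 2.5 mL/min, with a 120 °C inlet and an outlet at or below 50 °C. Alliin will be 2% of carrier mass, with a tenth as much enzyme.

I will assay allicin an hour after dissolving, alongside a matching blend of separately dried powders. If the two agree, the batch is good and goes into sealed, dry storage.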